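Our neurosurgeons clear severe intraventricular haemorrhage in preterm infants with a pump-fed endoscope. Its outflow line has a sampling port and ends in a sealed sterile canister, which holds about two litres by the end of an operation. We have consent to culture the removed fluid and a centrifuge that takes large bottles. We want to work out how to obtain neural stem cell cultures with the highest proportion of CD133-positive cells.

Most people would spin down the whole canister. However, a mixture's starting purity is (n₁p₁ + n₂p₂)/(n₁ + n₂), where n is each portion's cell count and p its CD133-positive share. Adding poorer material can only lower it. Shed stem cells may collect in the standing cerebrospinal fluid and leave first, although that explanation is untested. Expansion does not close the gap: washings give cultures less than half as rich at passage 3. Therefore, fill a syringe at the port before any irrigant enters, and culture it alone, keeping the canister's contents out.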